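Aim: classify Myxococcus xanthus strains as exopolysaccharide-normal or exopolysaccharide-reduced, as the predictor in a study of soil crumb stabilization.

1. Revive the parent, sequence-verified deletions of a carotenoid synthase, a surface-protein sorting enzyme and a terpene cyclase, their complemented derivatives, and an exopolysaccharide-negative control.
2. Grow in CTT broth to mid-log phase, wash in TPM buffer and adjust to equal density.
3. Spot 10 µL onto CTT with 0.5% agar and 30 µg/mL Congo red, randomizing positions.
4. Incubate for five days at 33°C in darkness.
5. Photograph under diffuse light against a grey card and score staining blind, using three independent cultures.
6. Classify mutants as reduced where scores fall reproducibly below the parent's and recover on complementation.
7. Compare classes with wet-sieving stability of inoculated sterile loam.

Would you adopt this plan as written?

Cells spotted on these plates must live with Congo red for five days before anyone scores them. The dye binds their extracellular matrix as it forms and can interfere with cohesion and the pilus-driven spreading favoured by soft agar. It can also stress cells with compromised envelopes. The final colour therefore reflects growth, spreading and dye tolerance as well as exopolysaccharide production.

This matters most for the sorting-enzyme deletion, which may misplace many surface proteins at once. That strain could grow normally in broth yet struggle on dye-containing agar, leaving a thin, weakly stained colony despite normal polysaccharide output per cell. Equal starting densities would not prevent this. Complementation would restore dye tolerance and colour together, so the artefact would satisfy the classification rule. The mutant might truly make less polysaccharide, but neither the photographs nor the negative control would separate these explanations. Because the loam contains no dye, a false classification would distort the comparison with crumb stability.

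Pigmentation is a more obvious concern but a weaker one. Carotenoid production in this organism is mainly induced by light, so the parent and carotenoid mutant should differ little in darkness. Their usual yellow colour comes from a separate pigment family. The TPM wash is too brief to commit cells to starvation-induced development before they return to rich medium, and 33°C is suitable for growth. There is no comparably clear reason for the terpene cyclase deletion to distort staining.

The plan should be adopted with one change, replacing the five-day staining score as the basis for classification. Grow all strains on dye-free agar, harvest them, and measure binding in a brief trypan blue assay normalized to total protein, retaining the same controls and complementation rule. Dye sensitivity in the sorting mutant is plausible rather than certain, but there is good reason to think the original design would misread it if present.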